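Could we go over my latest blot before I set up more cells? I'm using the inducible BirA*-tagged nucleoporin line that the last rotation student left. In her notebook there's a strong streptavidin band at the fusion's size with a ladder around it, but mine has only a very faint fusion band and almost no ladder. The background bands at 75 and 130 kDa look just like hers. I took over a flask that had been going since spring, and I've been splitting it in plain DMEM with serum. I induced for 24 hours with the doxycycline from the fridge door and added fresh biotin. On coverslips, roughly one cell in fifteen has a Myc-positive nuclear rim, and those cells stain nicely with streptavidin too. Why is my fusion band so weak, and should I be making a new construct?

Most of your cells have probably lost or silenced the transgene after months without selection. You don't need a new construct, since the positive cells show that it localizes and labels properly, and the endogenous bands show that your blot works.

1. Thaw her earliest vial, restore her selection antibiotics once it recovers, and freeze spares.
2. Make fresh doxycycline, since degraded stock is the other suspect. Store aliquots dark at minus 20 °C.
3. Induce both cultures for 24 hours at her dose (typically 1 µg/ml) with 50 µM biotin, then count Myc-positive rims.

If your flask recovers, it was the doxycycline. If only the thawed cells work, discard the flask. If there's no good vial, reselect and screen single clones, because resistant cells can still be silenced.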